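The biosensor Nb37 is meant to report activation of one signalling protein, Gs. Yet it also responds, directly or indirectly, when the related Gq/11 proteins switch on. With a receptor that engages both, Gs looks more active than it is.

Antibody against Ly6G is meant to remove neutrophils from mice. In allergic lungs, many eosinophils, another white cell type, carry Ly6G too. They can also disappear, probably by direct depletion, and their work is ascribed to neutrophils.

In each case, a tool's reach in a new setting exceeds its reputation.

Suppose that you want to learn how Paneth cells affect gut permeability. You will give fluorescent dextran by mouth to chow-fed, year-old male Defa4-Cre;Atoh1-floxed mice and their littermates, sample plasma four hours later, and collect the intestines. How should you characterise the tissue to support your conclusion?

Here too, one supposedly exclusive tool names the responsible party.

| Tool | Target | Setting | Also affected |
|---|---|---|---|
| Nb37 | Gs | Dual-coupled receptor | Gq/11 |
| Anti-Ly6G | Neutrophils | Allergic lung | Eosinophils |
| Atoh1 deletion | Paneth cells | Older mouse | Goblet and enteroendocrine cells |

Any leak could therefore exaggerate the importance of Paneth cells. The rows share a logic only, and the last must be learned from observation, so far limited to mice with excess TNF.

What to remember: as these mice age, secretory loss broadens across small intestinal lineages but spares the colon. The model stays regional while ceasing to be Paneth-specific.

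What to do: validate at one year. Count cells positive for lysozyme, MUC2 and chromogranin A per crypt-villus unit against littermates, using colon to confirm that the latter two stains work. Interpret permeability according to everything missing, and use validated 6–10-week-old mice for conclusions about Paneth cells alone.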